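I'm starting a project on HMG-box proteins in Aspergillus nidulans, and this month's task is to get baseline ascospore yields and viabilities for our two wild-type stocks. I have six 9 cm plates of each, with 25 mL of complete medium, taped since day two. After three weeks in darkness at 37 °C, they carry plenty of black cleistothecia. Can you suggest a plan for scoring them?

Use the plates you have. Depth and closure become critical with mutants such as hmbB deletions, which need 40–45 mL of agar left unsealed to make full-sized cleistothecia. Both your stocks are wild type and fruit with or without tape, so routine scoring applies.

Clean and measure ten or more bodies per stock, crush them individually, and count the ascospores. Spread about 300 spores per plate and express colonies as a percentage of spores plated. Expect upwards of 100,000 spores per body and viability near 30%. Record the culture conditions with your baseline.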